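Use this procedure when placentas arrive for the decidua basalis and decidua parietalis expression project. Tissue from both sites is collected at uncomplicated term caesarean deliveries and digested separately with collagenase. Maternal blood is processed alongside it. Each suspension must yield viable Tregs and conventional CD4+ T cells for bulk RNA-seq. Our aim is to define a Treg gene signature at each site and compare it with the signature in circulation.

1. Reserve an aliquot of each digest. Gate checks need cells that have had the same enzyme exposure as those being sorted.
2. Label with viability dye and antibodies to CD3, CD4, CD25, CD26 and CD127. View live CD4+ T cells on CD25 versus CD26, because conventional cells generally carry CD26 and Tregs have little. CD161 and CD73 can help confirm conventional identity.
3. **Sort decidual Tregs as CD25-high CD26-low, with no CD127 restriction.** Some are CD127-positive, and losing them may distort the signature. The size of that loss is uncertain.
4. **Sort decidual conventional cells as CD25-low/intermediate, with no PD-1, TIGIT or CD127 restriction.** Leave space below the Treg gate to limit carryover. Judging by their transcripts, PD-1-high FOXP3-negative cells probably belong to the conventional effector pool. A narrow, resting comparator would let general activation genes into the Treg signature.
5. Sort blood into CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells, since the standard definitions work in circulation.
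6. Give the reserved aliquot the same surface stain, then fix it and stain for FOXP3 and Helios. Overlay cells positive for both on the CD25/CD26 and CD25/CD127 plots to see what each gate misses.
7. Count the double-positive cells inside each candidate gate. Divide by all cells in that gate for purity, and by all double-positive CD4+ cells for recovery. Settle the boundaries on several pilot donors using both figures, as purity says nothing about discarded Tregs.
8. Restain a sample from both collection tubes for FOXP3 and Helios. Plan for a Treg fraction around four-fifths pure, and expect some transcripts from contaminating cells. This stain does not establish suppressive function.
9. Record whether CD26 actually outperforms CD127 at each site. The supporting evidence is modest and outcomes in other labs are mixed, so the benefit may not hold here. Check again whenever the tissue, gestational age or digestion changes.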